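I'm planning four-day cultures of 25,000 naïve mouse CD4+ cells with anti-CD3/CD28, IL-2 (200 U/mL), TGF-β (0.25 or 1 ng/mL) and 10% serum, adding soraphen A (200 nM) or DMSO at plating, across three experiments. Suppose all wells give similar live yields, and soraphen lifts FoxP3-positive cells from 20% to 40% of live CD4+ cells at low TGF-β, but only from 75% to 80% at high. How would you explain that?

My first thought is to ask how many cells are left to convert. At low TGF-β, 80% are FoxP3-negative with vehicle, and soraphen adds 20 percentage points, equivalent to a quarter of that pool. At high TGF-β, only 25% are negative, and five points is a fifth of that pool. Those proportions are close, and three experiments would hardly distinguish them: converting a quarter at high TGF-β would give about 81%, against your 80%. The real plateau may also lie below 100%, since some cells are poorly activated or refractory.

Could the rise instead reflect selective loss or slower growth of FoxP3-negative cells? That is plausible in principle, because soraphen inhibits ACC1 and effector T cells depend heavily on making their own fatty acids. But to go from 20% to 40% purely by removing negative cells, the total yield would have to halve. Your yields are similar, so the absolute number of FoxP3-positive cells has roughly doubled. Some compensating difference in division between the populations remains possible, but simple depletion doesn't fit.

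I also wonder about TGF-β supplied by the 10% serum. It is mostly latent and is the same in drug and vehicle wells, and the rise from 20% to 75% shows that your added doses still span a responsive range. It could shift the effective doses somewhat without creating the drug effect.

So I would explain this as soraphen favouring the generation of FoxP3-positive cells, with the effect most visible when TGF-β is limiting and compressed near the ceiling when TGF-β already induces most cells. The smaller gain doesn't require the drug to stop working at high TGF-β, nor does it show that the two act through the same pathway. I would report both percentages and absolute counts, and use 0.25 ng/mL for follow-up work, where there is room to see the effect.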